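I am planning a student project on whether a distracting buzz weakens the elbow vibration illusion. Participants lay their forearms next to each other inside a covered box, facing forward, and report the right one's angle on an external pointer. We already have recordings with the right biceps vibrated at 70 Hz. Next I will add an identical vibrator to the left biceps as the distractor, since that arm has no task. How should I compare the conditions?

Your distractor also supplies position information. With the forearms aligned, left biceps vibration can shrink the right arm's illusion by around 2–3°, about one fifth, probably because the brain compares the arms even during pointing. You could mistake that for distraction.

Test left vibration on and off in two postures: parallel, and with the left forearm rotated 90° outward at the same height. For each person and posture, subtract the two-vibrator illusion from the one-vibrator illusion. A reduction that mostly disappears on rotation argues against simple distraction. Pilot first, since the expected size is only loosely established.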